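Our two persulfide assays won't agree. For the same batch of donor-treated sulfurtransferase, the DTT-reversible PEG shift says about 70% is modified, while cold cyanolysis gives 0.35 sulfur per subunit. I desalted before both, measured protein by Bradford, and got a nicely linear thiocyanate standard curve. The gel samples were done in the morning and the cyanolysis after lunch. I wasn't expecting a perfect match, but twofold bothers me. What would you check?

I'd check the delay first. Persulfides can lose sulfur over a few hours, so both numbers may have been right when measured. Treat a fresh batch, desalt, and start both assays immediately, then repeat both after four hours. If they agree initially and fall together, you only need to change your schedule.

Bradford is next, because its response varies between proteins, and that error affects only the cyanolysis ratio. Check the untreated protein by A280 using its calculated extinction coefficient, then apply that correction to Bradford readings taken after desalting.

If the gap persists, test cyanolysis recovery, since a linear thiocyanate curve validates only the color reaction. Compare your usual cyanide incubation with one twice as long, and confirm that the mixture is alkaline. Spike thiocyanate into a protein sample to check for interference, and spin out precipitate before reading at 460 nm. Aim for at least 20 nmol of protein per mL of final assay, as the signal is weak. Add the acidic ferric reagent in a hood because it releases HCN.

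Finally, the gel may read high because PEGylated bands stain and transfer differently. Use unsaturated Coomassie bands and subtract any reversible shift in a reduced, donor-free control. If none of this closes the gap, intact mass on a freshly treated sample is the best tiebreaker.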